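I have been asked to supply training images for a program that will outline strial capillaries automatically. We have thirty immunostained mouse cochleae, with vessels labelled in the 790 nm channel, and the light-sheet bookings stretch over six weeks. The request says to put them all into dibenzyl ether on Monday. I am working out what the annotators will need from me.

They need brightness to mean antibody. After a week or two in dibenzyl ether, the stria itself starts fluorescing at 647 and especially 790 nm, sometimes above the real label. Even with perfectly preserved dye, we could be teaching the program to outline background.

So I will clear one booking's worth at a time and image it within a week. Alternatively, I could clear in ethyl cinnamate, which keeps background steady for several weeks, once I have confirmed that capillaries show through the extra pigment. Either way, I will skip the rocker, which can tear the organ of Corti.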